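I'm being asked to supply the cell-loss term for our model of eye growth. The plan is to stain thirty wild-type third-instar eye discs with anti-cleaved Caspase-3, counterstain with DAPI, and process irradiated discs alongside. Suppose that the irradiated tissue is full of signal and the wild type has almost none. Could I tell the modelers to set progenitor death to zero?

That zero would rest on a negative reading, backed by a control in which the event was made unusually abundant. An instrument can be right about a flood and fail to register a trickle. More samples would only make me surer of the same biased number.

Irradiation supplies the flood here, and routine progenitor loss is the possible trickle. If I miss it, the model will keep too many cells, or compensate by fitting too low a division rate.

So I couldn't recommend zero. Caspase-3 staining can be excellent for induced death and still pass over dying cells just ahead of the furrow in normal discs. Anti-cleaved Dcp-1 can make those cells visible, although other groups get nearly empty discs with it too. Since the reason is unknown, I have to find out what ours do.

I'll add a sibling set stained with Dcp-1 at 1:200 and phalloidin, then calculate the positive pixel fraction anterior to the furrow, with one threshold and unchanged confocal settings. If a band appears, I'll test whether knocking down *reaper*, *hid* and *grim* removes it, and hand over the index as labeled area, which isn't a death rate. If both stains stay dark, I'll tell the modelers that we detected little apoptosis and that the loss term remains uncertain.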